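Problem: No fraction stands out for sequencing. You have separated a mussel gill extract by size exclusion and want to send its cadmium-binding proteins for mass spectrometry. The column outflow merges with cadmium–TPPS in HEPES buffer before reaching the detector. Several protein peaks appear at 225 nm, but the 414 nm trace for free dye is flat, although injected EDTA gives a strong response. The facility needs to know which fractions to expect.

Remedy: Repeat with SDS before choosing. Proteins can catch released TPPS and move its absorbance from 414 nm toward the complex at 432 nm, hiding real binders. EDTA alone cannot expose this. Keep the column detergent-free and put 0.1% SDS in the post-column reagent to suppress the interaction. Merging dilutes it, so check at your flow ratio that the complex is stable and that extract plus EDTA gives a 414 nm peak. Locate candidates, then collect them in a reagent-free run. Confirm binding independently, since SDS may disable some binders.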